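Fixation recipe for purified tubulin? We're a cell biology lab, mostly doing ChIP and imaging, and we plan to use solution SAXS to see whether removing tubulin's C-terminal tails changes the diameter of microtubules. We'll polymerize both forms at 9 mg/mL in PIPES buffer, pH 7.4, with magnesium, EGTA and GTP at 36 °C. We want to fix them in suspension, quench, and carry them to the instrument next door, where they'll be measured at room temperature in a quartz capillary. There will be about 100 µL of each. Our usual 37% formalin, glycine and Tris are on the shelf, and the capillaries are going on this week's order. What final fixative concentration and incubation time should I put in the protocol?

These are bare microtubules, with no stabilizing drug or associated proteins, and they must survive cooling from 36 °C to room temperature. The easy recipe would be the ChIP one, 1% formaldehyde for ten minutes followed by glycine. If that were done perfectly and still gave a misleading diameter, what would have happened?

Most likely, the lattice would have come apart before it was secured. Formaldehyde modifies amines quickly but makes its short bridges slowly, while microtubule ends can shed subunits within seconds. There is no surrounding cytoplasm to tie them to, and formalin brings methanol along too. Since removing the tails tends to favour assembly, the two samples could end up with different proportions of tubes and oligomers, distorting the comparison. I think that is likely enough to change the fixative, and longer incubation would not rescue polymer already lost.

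The other way to get a misleading diameter is to join things that were separate. At 9 mg/mL, free dimers and neighbouring tubes could be linked into large aggregates, which scatter strongly at low angles. A more reactive aldehyde would carry that risk too, so speed alone is a poor basis for choosing.

Deduction takes me no further than those risks. What limited experimental evidence suggests is that BS³, an amine-reactive NHS ester, usually preserves microtubule scattering at up to 10 mM for as long as an hour. An overlay with untreated material would show whether that extends to the tailless form. PIPES has no primary amine to consume the reagent, and the Tris on the shelf will quench it.

I would add BS³ to this week's order and specify 10 mM final, from a fresh 100 mM stock in assembly buffer, for 30 minutes at 36 °C, followed by 50 mM Tris at pH 8. My one check would be that overlay, using unfixed portions measured warm and looking for a low-angle rise or smeared oscillations in the cooled, fixed samples. I am confident about the choice for intact tubulin, and moderately so for the tailless form.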